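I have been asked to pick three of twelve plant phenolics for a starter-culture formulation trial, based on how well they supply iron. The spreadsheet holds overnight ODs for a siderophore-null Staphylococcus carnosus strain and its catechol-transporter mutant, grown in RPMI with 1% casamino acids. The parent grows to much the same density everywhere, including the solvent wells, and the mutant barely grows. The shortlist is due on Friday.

A quick ranking could discard good iron carriers, because the parent may already have one. Casamino acids can contain catechol-like compounds that deliver iron through this transporter. That would leave little room for a phenolic to help, and it would explain the mutant's failure in the solvent wells. Nobody knows how many lots do this, so I need to test ours.

I will grow washed cells of both strains with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, I will suspect a hidden ligand and confirm by complementation. Chelex removes metals, so I cannot count on it as a cure.

Then I will rescreen in plain RPMI, adding purified amino acids only if yield is poor even with iron. First, both strains must grow poorly unaided and well with excess iron, and a known catechol must rescue only the parent. I will rank by blank-corrected OD with compound minus OD without it. The shortlist has to wait for those numbers.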